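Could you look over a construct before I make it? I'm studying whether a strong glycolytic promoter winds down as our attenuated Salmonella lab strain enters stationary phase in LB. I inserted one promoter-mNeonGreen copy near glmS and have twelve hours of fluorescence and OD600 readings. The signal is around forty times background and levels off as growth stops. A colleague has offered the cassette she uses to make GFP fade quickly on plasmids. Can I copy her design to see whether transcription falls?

A single chromosomal copy makes far less protein than a multicopy plasmid, so degradation that merely dims your colleague's reporter could extinguish yours. Even the intermediate ssrA tag AAV can do this with a strong promoter, probably by removing protein before it matures. You do need a tag, though, because stable mNeonGreen can hide a decline behind a plateau like yours.

1. Put ASV on the C terminus. This is the decision that matters most. It is nominally the slowest of the three common tags, but mNeonGreen is unusually susceptible. Expect to keep a little over half your signal, with a half-life of about an hour. Try AAV or LVA only alongside it.

2. Check your strain's genotype. ASV and AAV both need ClpXP, so the attenuation must leave that protease working.

3. Compare the new strain with your untagged insertion at the same site and with the nonfluorescent parent. If tagging alone makes it dark, suspect too much degradation, and use a weaker tag or increase expression.

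4. Confirm sensitivity to chloramphenicol and spectinomycin, paying attention to cloning markers. Add both to stop translation, then collect fluorescence and OD600 every ten minutes for three hours.

5. Subtract background, normalize to OD600, and divide the tagged value by the untagged value at each time. Your half-life is the point where this ratio has fallen by half.

6. Run that assay in both exponential and early stationary phase. Decay should be similar, but don't assume it stays so during long starvation.

7. Show that the reporter follows a known shutoff, then repeat your growth experiment. If you later move to single cells, check variability too, since fast tags can increase it.

The evidence for this choice covers a narrow range of promoters and loci, and other labs have had mixed results. Let your own brightness and decay measurements settle it.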